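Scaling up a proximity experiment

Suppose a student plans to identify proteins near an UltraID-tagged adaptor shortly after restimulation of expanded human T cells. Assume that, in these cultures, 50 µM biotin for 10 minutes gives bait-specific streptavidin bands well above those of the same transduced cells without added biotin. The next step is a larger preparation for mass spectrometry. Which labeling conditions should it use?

The student should keep the standard pulse. In expanded human T cells carrying the ZFP36L1 fusion, that pulse gives no clear labeling despite working in FLYRD18 cells, which is why T cell work ordinarily starts at 500 µM for 16 hours. Here, however, the short treatment already labels clearly above the proper control in the very cells to be used. An overnight incubation would blur the early period of interest. Scale up with 50 µM for 10 minutes, carrying UltraID-GFP and no-added-biotin controls through the preparation.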